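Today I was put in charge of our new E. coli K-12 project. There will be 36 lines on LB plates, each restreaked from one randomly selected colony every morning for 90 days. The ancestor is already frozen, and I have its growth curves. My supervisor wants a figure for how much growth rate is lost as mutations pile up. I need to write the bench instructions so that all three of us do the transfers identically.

Cells in different parts of one colony live different lives, starving in the middle and multiplying at the border. If I standardize where we touch, I standardize a selection. Ninety mornings of middle picks should give slower, tougher lines and too large a loss, while border picks should give too small a loss. My instructions will therefore say to lift the chosen colony in its entirety at 24 hours, vortex it smooth in 1 mL of sterile phosphate-buffered saline, and promptly streak a dilution. Then position cannot decide which cell continues.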